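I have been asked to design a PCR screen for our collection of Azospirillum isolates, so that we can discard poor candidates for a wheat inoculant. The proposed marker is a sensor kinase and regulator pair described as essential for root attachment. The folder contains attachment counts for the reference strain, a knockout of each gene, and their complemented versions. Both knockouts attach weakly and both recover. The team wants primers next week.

I should recommend testing a double deletion before we discard any isolate. The screen assumes that cells lacking the pair attach badly, yet every mutant in this folder retains one member. That leftover protein could be doing the damage, perhaps through misdirected phosphorylation. Rescue would look identical either way, because it gives the protein its partner back.

I'll request a clean, in-frame deletion of both genes and a version with both restored at near-native expression. We'll assay them alongside the existing strains, with matched empty vectors, after agreeing how much attachment loss matters.

If the double attaches poorly and is rescued, I'll design primers and validate the marker across isolates. If its confidence interval excludes that loss, the pair is dispensable in our assay and the screen loses its rationale. A wide interval means more replicates.

The evidence for leftover-partner effects is slim, so I won't assume that mechanism. If the double is normal, I can check by returning each gene alone and measuring partner and neighbouring gene expression.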